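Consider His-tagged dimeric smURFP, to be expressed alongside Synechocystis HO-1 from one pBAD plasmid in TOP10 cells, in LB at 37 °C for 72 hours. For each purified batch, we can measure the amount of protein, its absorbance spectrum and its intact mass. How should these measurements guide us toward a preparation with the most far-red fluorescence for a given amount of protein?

Start with N chains, each having one biliverdin site, and let f be the fraction filled. Only filled chains fluoresce in the far red, so signal per unit of protein depends on f. Protein yield measures N alone.

Inducing strongly to maximize N would be sensible if f were constant, for example at one half for one biliverdin per dimer. But both sites can fill, and f depends on induction despite the presence of HO-1. It can be near 0.2 at 0.02% arabinose and near 0.9 at 0.002%. Lowering the inducer is thus the largest available improvement, worth roughly fourfold. Since little data stands behind that factor, we need a way to observe f.

Absorbance at 642 nm comes from the chromophore and scales approximately with fN. Absorbance at 280 nm scales approximately with N. Dividing cancels N, so A642/A280 tracks f, though only in relative terms. Covalently attached biliverdin also makes a chain heavier, so intact-protein LC-MS supplies the fraction itself: f = loaded / (loaded + empty).

Weaker induction is expected to reduce N, by a factor we cannot specify in advance. It follows that we should purify small cultures at both arabinose levels and compare yield as well as the ratio before scaling up.

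Finally, even at f near 0.9, some sites remain empty. These can be almost entirely filled by shaking 40 µM weakly induced protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C. Free pigment also absorbs, so nickel repurification must precede any new reading. Success starting from low f does not follow, because the empty chains made under strong induction might be unable to attach biliverdin.

The rule is therefore to keep the usual induction if f already suffices. Otherwise, use tenfold less when the ratio rises at an acceptable N, and add the incubation when f must approach one.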